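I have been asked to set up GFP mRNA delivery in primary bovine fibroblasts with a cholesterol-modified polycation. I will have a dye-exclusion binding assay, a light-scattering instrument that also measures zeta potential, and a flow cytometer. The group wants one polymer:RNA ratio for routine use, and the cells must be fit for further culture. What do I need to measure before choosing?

My instinct is to stop adding polymer once the RNA is bound and the particles are positive. But C14-PEI passes both tests, at around +40 mV, while forming micron-sized aggregates. Those give brighter expression and poorer survival than particles containing double the polymer. That is established in adherent lung cancer lines, so my carrier and fibroblasts need their own assessment.

I will find the lowest ratio that binds nearly all the RNA and prepare it alongside twice and four times that ratio, at one RNA dose. Diameter matters most, both after complexation and in medium. Then I will read viability and GFP, including medium-only, untreated and polymer-only controls. This will reveal the problem if it is present, without telling me its mechanism.

If the low end is larger and more toxic, I will add polymer first, since acidic mixing sacrifices more expression with C14-PEI. If everything aggregates or harms cells, I will change mixing conditions or dose and repeat. I will recommend the lowest ratio that stays dispersed, spares the fibroblasts and expresses enough.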